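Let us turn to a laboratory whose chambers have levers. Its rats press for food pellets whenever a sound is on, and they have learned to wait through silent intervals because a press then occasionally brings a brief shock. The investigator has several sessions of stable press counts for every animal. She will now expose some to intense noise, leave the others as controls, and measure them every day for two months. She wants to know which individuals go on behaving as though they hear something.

Leave the mild, occasional shock in place for the whole two months, exactly as it was at the end of training, for controls as well. You may object that this teaches the rat to ignore its phantom sound. Some relearning is possible, but consider the alternative. Waiting is maintained by a consequence, whether the animal uses its tongue or its paw. Remove that consequence and healthy rats drift above their baselines, which is precisely your definition of tinnitus.

You protect the signal by limiting the punishment. Before collecting baselines, find the smallest current that interrupts responding, allow two seconds of grace, shock half of silent responses at most, and stop at ten shocks per session, or two after any one sound band. Take the upper limit of four stable sessions as your threshold. Then freeze the settings and look for rats that remain above threshold from week five onward.

Those numbers come from licking tasks, so pilot them on levers. Controls should stay flat, while salicylate, compared with saline, should temporarily increase silent pressing.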